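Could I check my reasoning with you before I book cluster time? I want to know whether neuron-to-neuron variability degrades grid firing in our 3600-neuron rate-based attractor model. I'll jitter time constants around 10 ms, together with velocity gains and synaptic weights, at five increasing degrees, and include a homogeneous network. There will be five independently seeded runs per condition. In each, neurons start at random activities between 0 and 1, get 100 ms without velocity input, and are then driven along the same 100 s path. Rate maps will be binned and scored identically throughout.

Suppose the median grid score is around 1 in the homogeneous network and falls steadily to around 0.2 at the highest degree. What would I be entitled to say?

You could say that increasing combined variability in time constants, velocity gains and synaptic weights progressively degrades grid firing in this model, with the median score falling from about 1 to about 0.2.

The path, binning and scoring are shared, so what differs systematically between conditions is the heterogeneity. The starting activities differ too, and since the pattern grows out of that noise, I did wonder whether an unlucky start could produce a poor grid. It could in one run. Mostly, though, the start sets the pattern's phase and perhaps its orientation, and the grid score is largely indifferent to both. To explain your trend, defective starts would have to land in progressively greater numbers or severity in the more variable conditions, across thirty independently seeded runs. That is very unlikely for a steady fall of 0.8. And if heterogeneity makes the network more prone to settling into a bad pattern, that is part of the effect you are measuring.

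The result also makes mechanistic sense. Path integration needs the activity pattern to slide equally easily through every position on the sheet. Unequal neurons and connections make it stick or move unevenly, so a cell stops firing at regularly repeating places in the arena.

Plot the five run medians at each degree, treating the run as the replicate, and state the jitter ranges. I would book the time for the design as it stands.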